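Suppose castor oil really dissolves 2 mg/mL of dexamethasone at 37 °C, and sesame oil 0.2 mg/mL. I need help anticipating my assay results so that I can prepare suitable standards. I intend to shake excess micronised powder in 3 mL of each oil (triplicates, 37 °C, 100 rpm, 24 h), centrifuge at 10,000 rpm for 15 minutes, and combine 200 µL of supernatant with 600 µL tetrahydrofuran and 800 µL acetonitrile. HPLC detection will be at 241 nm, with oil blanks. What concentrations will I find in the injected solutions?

You should find about 250 µg/mL for castor oil and 25 µg/mL for sesame oil. Taking 200 µL of supernatant to a nominal 1,600 µL is an eightfold dilution of the saturated solutions.

Those values require saturation within 24 h, which is worth a quick estimate because castor oil is a few hundred times more viscous than water at 37 °C. That puts the drug's diffusion coefficient at roughly 2 × 10⁻⁸ cm²/s. A particle's dissolution time is approximately its density times its radius squared, divided by twice the product of diffusion coefficient and solubility. For a particle 5 µm across, this gives roughly 20 minutes, even without stirring. Sesame oil dissolves a tenth as much but is also nearly ten times less viscous, so its timescale is similar. The approach to saturation slows near the end, but with excess micronised powder dispersed in the oil, 24 h of shaking leaves ample margin.

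Standards at 5, 10, 25, 50, 100, 250 and 400 µg/mL will bracket both results. Prepare them from a 1 mg/mL stock in the same 3:4 tetrahydrofuran–acetonitrile mixture, and put the oil blanks through the same dilution as the samples. About 30 mg of powder per tube is a comfortable excess, since 3 mL will dissolve only 6 mg in castor oil and 0.6 mg in sesame oil. Multiply each measured concentration by eight to recover the solubility.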